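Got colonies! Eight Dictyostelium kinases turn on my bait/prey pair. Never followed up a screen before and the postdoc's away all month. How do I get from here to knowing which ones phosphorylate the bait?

First confirm the hits in yeast, then test phosphorylation directly, since a kinase could also act on the prey, bridge the pair, or activate the reporter itself.

1. Restreak for single colonies and freeze all eight in 15% glycerol.
2. Rescue each kinase plasmid through E. coli and sequence it, or use the original clones if they were arrayed.
3. Retransform fresh yeast with each kinase plus the pair, bait with empty prey, and prey with empty bait. Include a no-kinase control, spot tenfold dilutions of three colonies each, and keep kinases that need both partners.
4. Make the survivors kinase-dead by mutating the conserved ATP-binding lysine or catalytic aspartate. Losing reporter growth despite equal expression means activity matters. If growth persists, phosphorylation is still undetermined, because a kinase may both bridge the pair and phosphorylate the bait, and bridging alone can drive the reporter. Take both kinds through the next two steps.
5. Blot the bait from active and dead strains on a Phos-tag gel. Look for a shift that lambda phosphatase removes, and check the prey too. Rapid TCA extraction preserves phosphorylation, but not every site shifts.
6. Incubate purified kinase with 1 to 2 µg of bacterially expressed bait, 100 µM ATP and 10 mM magnesium chloride for 30 minutes at about 22°C. Include dead-kinase and no-bait controls, and detect by Phos-tag or radiolabel. This is the test that shows direct phosphorylation.

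Finishing the first four steps would be a good month's work. Order the mutagenesis primers while the retests grow, and plan the purification with the postdoc.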